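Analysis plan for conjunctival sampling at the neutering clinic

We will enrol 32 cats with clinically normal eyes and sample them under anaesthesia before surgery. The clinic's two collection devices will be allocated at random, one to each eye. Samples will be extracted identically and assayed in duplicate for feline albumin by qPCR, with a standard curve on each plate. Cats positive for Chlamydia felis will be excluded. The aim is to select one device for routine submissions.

Albumin Ct reflects the DNA that a device collects, retains and releases, which abrasiveness predicts poorly. We therefore expect our small, soft flocked swab to outyield our cervical brush roughly fivefold, even in motionless cats, although the supporting evidence covers few device models.

For each cat, we will subtract mean swab Ct from mean brush Ct. After checking these differences for normality, we will apply a paired t-test. We will convert the mean difference and its confidence limits to yield ratios using (1 + E)^ΔCt, where E is amplification efficiency as a fraction. Ratios above one favour the swab.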